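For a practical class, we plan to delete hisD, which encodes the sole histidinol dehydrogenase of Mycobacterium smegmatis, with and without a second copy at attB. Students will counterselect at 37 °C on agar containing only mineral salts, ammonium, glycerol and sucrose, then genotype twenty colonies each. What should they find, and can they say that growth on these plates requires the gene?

They will be arguing from a mutant's absence, which is risky when detection takes more than existence. The copper pump ATP7A, for instance, can be plentiful yet invisible to staining unless it is concentrated in one place. In allelic exchange, a mutant capable of growth may likewise go unrecovered, perhaps losing out to siblings or sucrose, so that its gene looks essential.

That error needs a viable mutant to overlook, and your plates allow none. The enzyme completes histidine synthesis, and you supply no histidine. Expect only wild-type double crossovers from the parent, and both alleles from the merodiploid. Run the class as planned, and let them conclude that hisD is required on this medium.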